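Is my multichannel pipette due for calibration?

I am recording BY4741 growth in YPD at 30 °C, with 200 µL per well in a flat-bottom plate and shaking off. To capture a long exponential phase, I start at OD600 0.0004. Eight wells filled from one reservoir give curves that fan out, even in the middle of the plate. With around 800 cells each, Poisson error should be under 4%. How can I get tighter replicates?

Look at the well bottoms before sending the pipette away. After a day you will probably see distinct specks. Yeast in still medium sink and divide where they land, so a dilute inoculum becomes scattered microcolonies. The light crosses only part of each floor, catching more colonies in some wells than in others. Your Poisson calculation covers how many cells arrived, but leaves out where they landed.

You need enough cells to form an unbroken layer. Measure a log-phase culture in a cuvette spectrophotometer, dilute it to a final OD600 of about 0.01, and dispense 200 µL. Leave shaking off, since simple agitation can clump cells, and read every 15–30 minutes. You give up between four and five doublings, but those are mostly below the reader's detection limit anyway.

That density rests on limited evidence, so try 0.003, 0.01 and 0.03 in at least four wells apiece. Keep the lowest that produces both a smooth lawn and superimposed curves. If smooth lawns still disagree, then investigate dispensing and evaporation.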